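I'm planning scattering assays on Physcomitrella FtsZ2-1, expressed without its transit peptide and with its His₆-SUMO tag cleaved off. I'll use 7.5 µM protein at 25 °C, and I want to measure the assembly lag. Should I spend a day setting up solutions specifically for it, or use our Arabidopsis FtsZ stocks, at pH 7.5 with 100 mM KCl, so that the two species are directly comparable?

Most people would first ask whether a tag will disturb assembly, but yours will be gone. What matters more is the assumption that identical conditions make a fair comparison. That holds only if both proteins stay dissolved, and even close homologues can differ in this. Your stocks suit Arabidopsis FtsZ, but the moss protein would be aggregating before GTP arrived. You could mistake a high baseline and a feeble response for a species difference in kinetics.

Make the separate solutions. Physcomitrella FtsZ2-1 and FtsZ1-2 come out of solution near neutral pH and at higher salt, although nobody knows why. Lyse and purify in glycine at pH 9.5, then assay in 37.5 mM glycine pH 10, 100 mM KCl, 5 mM MgCl₂ and 5% glycerol. Titrate with KOH, because sodium inhibits activity. Start assembly with 5 mM GTP alongside a control lacking it, and report the lag as a value at pH 10, which can't be compared directly with one at pH 7.5.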